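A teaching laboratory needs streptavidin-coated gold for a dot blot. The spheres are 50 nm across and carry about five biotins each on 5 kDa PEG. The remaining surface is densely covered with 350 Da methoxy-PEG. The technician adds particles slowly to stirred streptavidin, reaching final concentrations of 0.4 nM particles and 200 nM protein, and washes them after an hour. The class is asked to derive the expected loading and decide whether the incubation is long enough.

Loading arises from encounters between dissolved protein and accessible biotin. It can become extremely slow when a rare biotin sits in a dense brush of chains as long as its own tether, because those chains bury it. Here the tether is 5 kDa and its neighbours are only 350 Da. The biotin extends well beyond them, so the ordinary calculation based on affinity and excess applies.

1. Count the sites. Five biotins on each of 0.4 nM particles give 2 nM biotin. Filling all of them consumes at most 1% of the streptavidin, so its concentration C stays near 200 nM.

2. Write the balance for the occupied fraction f. Empty sites fill at rate kC and occupied sites empty at rate k_off, giving df/dt = kC(1 − f) − k_off × f.

3. Find the endpoint. Setting the derivative to zero gives f = C/(C + K_d), where K_d = k_off/k. The dissociation constant of streptavidin and biotin is many orders of magnitude below 200 nM, so f is effectively one.

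4. Check the time. Neglecting the very slow dissociation, integration gives f = 1 − exp(−kCt). Reaching 99% takes t = 4.6/(kC). With the solution value of about 10⁷ M⁻¹s⁻¹, that is roughly two seconds. The exact constant on these particles is unknown, but even a hundredfold allowance for tethering extends this to only four minutes.

5. Convert to loading. Assuming one protein per widely spaced biotin, the mean is m = 5f, or about five. If biotins are distributed randomly, the fraction of particles without protein is exp(−5), which is below 1%.

The hour is ample. The technician should keep the recipe, including the slow addition that limits bridging between particles, wash away free streptavidin, and run the dot blot with its usual controls.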